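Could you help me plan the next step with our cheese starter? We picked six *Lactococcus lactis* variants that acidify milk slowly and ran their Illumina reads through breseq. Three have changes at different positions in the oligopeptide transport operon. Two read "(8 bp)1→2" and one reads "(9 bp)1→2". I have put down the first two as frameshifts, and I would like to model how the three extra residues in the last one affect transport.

Hold off on the model, because all three genes may be interrupted by a kilobase or so of DNA. Dairy lactococci carry active insertion sequences, and your lengths are typical of the target duplications they leave. breseq sometimes lists that duplication without naming the element between the copies.

Start with the alignments. Look up the clipped tails and mates at each site. If they match opposite ends of an element, you have an insertion. Reads crossing both adjacent copies into unique DNA on each side would support a simple duplication.

Next, run PCR on the variants and their parent with unique flanking primers, allowing extension for several kilobases. Expect an element to add roughly 0.5–2 kb, whereas nine bases will hardly show. Sanger-sequence both ends of any larger product to identify the element and its orientation.

Length alone is only a clue, so record each as one probable insertion for now. Model the extra residues only if the 9 bp copies prove to be adjacent.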